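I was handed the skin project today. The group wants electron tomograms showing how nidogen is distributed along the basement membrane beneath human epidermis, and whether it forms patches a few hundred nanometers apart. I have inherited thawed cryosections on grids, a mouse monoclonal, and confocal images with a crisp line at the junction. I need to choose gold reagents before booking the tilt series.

Ordinarily I would use gold anti-mouse, but that could leave this compact matrix almost bare, however crisp the fluorescence. The conjugate probably struggles to get inside, and tomography cannot recover absent label. I will therefore use three layers: my monoclonal, unconjugated rabbit anti-mouse, and gold anti-rabbit. The middle antibody may reach hidden primaries and give the gold more to bind. Another 10–15 nm of linkage is tolerable at my scale. The benefit is unproven for my target, so I will count particles against two-layer, no-primary and no-bridge grids.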